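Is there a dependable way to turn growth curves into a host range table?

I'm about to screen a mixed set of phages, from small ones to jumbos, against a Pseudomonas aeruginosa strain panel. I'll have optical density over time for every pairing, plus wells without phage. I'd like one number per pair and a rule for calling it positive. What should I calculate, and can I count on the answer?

Best answer: Calculate the area under the infected curve over 24 hours, divide by the matching uninfected area, and call anything under 0.8 positive. Don't stop at the onset of stationary phase as the standard virulence index does. Some P. aeruginosa jumbos do their lysing after that point and come out looking nearly inactive.

Each well takes 200 µL of growing culture at OD600 0.1 and 10 µL of phage at 2 × 10⁸ PFU/mL, read at 15-minute intervals. Add a second number for speed, namely when the running area ratio first slips under 0.8.

As for counting on it, there's no guarantee. This catches late suppression, but whether it makes host ranges more accurate is unsettled. A culture that lyses briefly and rebounds could be missed, so plot everything. Tailocins, toxins or endolysins in crude lysates might give false hits, so purify if you can, though induced prophages might mislead you even then.

Back it up by spotting a dilution series from 10⁹ PFU/mL on 0.5% top agar. Jumbo plaques can be invisible there, so give those phages 0.3%. Accept pairs with single plaques as hosts, and mark liquid-only positives as unconfirmed.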